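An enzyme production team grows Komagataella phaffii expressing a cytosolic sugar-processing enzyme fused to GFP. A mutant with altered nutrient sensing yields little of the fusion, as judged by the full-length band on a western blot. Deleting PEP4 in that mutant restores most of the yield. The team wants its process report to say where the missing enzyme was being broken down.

**Most people would first infer the vacuole from the restored yield. Why is that insufficient?**
Deleting PEP4 might change nutrient signals that destabilize the enzyme elsewhere. This mechanism remains unproven, but yield cannot exclude it.

**What should the team examine?**
They should locate the restored fluorescence against a vacuolar stain, look for luminal and free GFP in the Pep4-containing mutant, and test whether rescue changes phosphatase-sensitive band shifts.

**When can the report name the vacuole?**
It can when rescued enzyme collects there and GFP release requires Pep4. Cytoplasmic enzyme leaves the site open.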